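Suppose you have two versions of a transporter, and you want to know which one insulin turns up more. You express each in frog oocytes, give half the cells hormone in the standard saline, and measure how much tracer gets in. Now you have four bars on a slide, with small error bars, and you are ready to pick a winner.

Those bars come from insulin acting through the oocyte's own receptor, and that response depends on the bath. Just 2 mM potassium, as in ND96, can bury a severalfold increase and swap your winner. So repeat the experiment with an extra arm, exchanging the KCl for equal NaCl throughout treatment and uptake, assuming your transporter can work without potassium. Give each bath untreated cells and water-injected blanks. Subtract the blanks, then calculate both the fold rise and the amount gained, because the baselines can move unequally too. Whichever version wins, tell me in which buffer.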